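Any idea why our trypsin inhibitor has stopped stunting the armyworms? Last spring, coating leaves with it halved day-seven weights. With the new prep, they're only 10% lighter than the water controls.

Most likely the new prep delivers less active inhibitor, since that is the thing you know has changed. The same protein concentration can hide lower purity, misfolding or damage during purification and storage. Titrate it against a fixed amount of bovine trypsin, preincubating for ten minutes at about pH 8 and following BAPNA cleavage at 405 nm. Compare it with any spring material or records, and with commercial soybean trypsin inhibitor. If it is modestly weaker, dose by inhibitory units. If it is much weaker, remake it and freeze single-use aliquots. Test against larval midgut extract at about pH 10 too, especially if the source changed, because inhibiting bovine trypsin does not guarantee inhibiting theirs.

Next I would suspect delivery. A different buffer, omitted wetting agent or waxier leaves can leave much less on the surface. Pipette a known amount onto leaf discs with 0.02% Tween 20, replace them daily, and use matching buffer and Tween as the control.

The third possibility is less sensitive larvae. Armyworms readily compensate by making inhibitor-insensitive proteases, and older larvae, a different colony or more protein-rich leaves can all shrink the effect. Start with neonates under a day old and match the spring plants' age and fertiliser. Look at the absolute weights as well: if your controls are much lighter than last spring's, poor food or colony health may be masking the difference.

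The enzyme assay takes an afternoon, so do that first. If activity is normal, feed the new prep at one, three and ten times your usual dose, with about 30 individually housed larvae each, alongside buffer and any spring prep that is still active. If the old material works and the new does not, compare them on a gel, since the original may have contained another active component, such as a lectin. If both fail, get fresh eggs from another colony and try mixing the inhibitor into artificial diet, which removes leaf and coating variation.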